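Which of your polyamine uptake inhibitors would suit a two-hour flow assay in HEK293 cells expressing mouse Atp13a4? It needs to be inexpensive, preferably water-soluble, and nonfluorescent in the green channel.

Methylglyoxal bis(guanylhydrazone), or MGBG, is the best fit. This spermidine analog competes for uptake, is inexpensive per assay, dissolves in water, and should not interfere in the green channel. Try 10 µM, added 30 minutes before the probe and kept present throughout. It isn't selective for Atp13a4, also inhibits polyamine synthesis, and can be toxic to overexpressing cells, so include a far-red viability dye. Blockade may be partial or differ with your mouse construct in HEK293, so confirm it and titrate if needed.

There are three alternatives:

1. Unlabeled spermidine or spermine, as the hydrochloride salt, is also cheap, water-soluble and nonfluorescent. A 100-fold excess over probe tests whether uptake is saturable, but can kill overexpressing cells, so keep exposure brief.
2. AMXT 1501 is potent but generally costs more, and its solubility depends on the salt form. Try 0.1 to 10 µM if MGBG is toxic or blocks poorly.
3. Benzyl viologen dichloride, a cheap but toxic redox cycler, inhibits native uptake in some cells yet can leave uptake through overexpressed ATP13A4 unchanged. Pilot 0.1, 0.3 and 1 mM before relying on it.

For the first run, use about 1 µM green probe and include unstained and inhibitor-only samples. HEK293 cells have their own polyamine uptake, so compare against empty vector or, ideally, catalytically inactive Atp13a4. Use heat-inactivated serum, particularly with excess polyamine, whose oxidation products are toxic. Stop uptake with cold washes and keep the cells on ice until acquisition.

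Take a 30-minute sample as well, because uptake in overexpressing cells may plateau by two hours and make a working inhibitor look weak.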